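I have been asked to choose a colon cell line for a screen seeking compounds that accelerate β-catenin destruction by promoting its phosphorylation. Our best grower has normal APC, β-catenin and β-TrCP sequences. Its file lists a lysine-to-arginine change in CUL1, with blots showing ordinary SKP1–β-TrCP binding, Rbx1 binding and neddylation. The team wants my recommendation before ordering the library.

Most people would accept those blots and pick the best grower. But every hit I want depends on β-TrCP catching phosphorylated β-catenin, and nothing in the file measures that. Even a gentle scaffold change can weaken capture while sparing assembly. If this one does, good compounds could all look inactive.

My deciding experiment is to deplete CUL1 and β-TrCP (both paralogs) separately, and to inhibit GSK3, in this line and several with an intact pathway. I will verify each treatment and blot cytosolic β-catenin. If it rises everywhere except here, this pathway is probably already idle.

I also need β-TrCP pulldowns with vector, wild-type CUL1 and variant at matched expression. I will briefly block the proteasome so that unequal substrate levels cannot hide weak binding, then compare β-catenin recovered per β-TrCP. A half-life measurement will check turnover.

The precedent is slim and involves another cullin, so I should not reject the line untested. I will recommend it if binding and responses are normal, and otherwise choose a responsive line.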